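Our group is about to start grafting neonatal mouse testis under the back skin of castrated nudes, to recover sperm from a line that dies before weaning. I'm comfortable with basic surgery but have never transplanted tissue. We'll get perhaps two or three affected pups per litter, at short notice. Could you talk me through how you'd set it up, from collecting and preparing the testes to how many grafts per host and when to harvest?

I'd graft fresh half testes, four to six per host, and harvest at about ten weeks. Plan on ICSI, because grafts yield testicular sperm that won't work in conventional IVF. Practise the whole procedure on wild-type pups first.

1. Keep male nudes aged six to ten weeks ready. Castrate them at grafting, or a couple of weeks ahead to simplify the day.
2. Take donors as early as you can identify them, ideally in the first week and before they decline. Save tissue to confirm genotype.
3. Collect the testes aseptically into ice-cold DMEM or L-15 and remove the epididymis. Halve each with one clean cut, giving pieces of roughly 1 mm, or just nick the tunica if tiny. Don't mince or squeeze them, as the cords need to stay intact. Aim to graft within a couple of hours, although overnight at 4°C is workable.
4. Under isoflurane, with warmth and analgesia, make 4 to 5 mm incisions on either side of the dorsal midline. Put one piece in each snug pocket, well away from the wound, and close. A loose, nonabsorbable marker stitch helps you find it later.
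5. Use one donor per host, or split a precious donor between two hosts as insurance. Include a host with unaffected littermate tissue to distinguish technical failure from a germ cell defect.
6. Check wounds daily at first, then graft size weekly. Sperm can appear from around five to six weeks, but eight to twelve is a better window. Much later, fluid accumulation increasingly damages the tubules.
7. At harvest, tease the tubules apart in HEPES-buffered medium, freeze spare sperm and fix a piece for histology. Large seminal vesicles confirm androgen production. Book the ICSI well ahead.

If pups arrive without a host available, slow-freeze the pieces in medium with about 10% DMSO. If skin grafts take poorly, try the kidney capsule, which is better vascularised but requires more invasive surgery.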